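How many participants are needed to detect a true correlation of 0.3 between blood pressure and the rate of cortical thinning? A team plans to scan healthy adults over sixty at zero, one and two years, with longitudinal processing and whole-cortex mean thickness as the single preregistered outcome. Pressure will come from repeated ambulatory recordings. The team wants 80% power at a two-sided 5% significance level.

Multiple testing usually dominates imaging sample sizes, but there is only one outcome here. That outcome, however, is an average over many sites, and the calculation needs a figure for its reliability. Such averages are easily assumed to be nearly perfect. Yet wherever sites change at partly independent rates, averaging compresses the real spread among individuals as well as the noise.

Treating the cortical mean as error-free gives about 85 participants. But the observable correlation is the true one multiplied by the square root of reliability. If reliability were 0.2, which is plausible over two years, the correlation would fall to about 0.13 and require over 400 people. The smaller study would probably miss a real association.

For healthy adults, the proportional losses of slope variance and error are in fact similar. The team should budget for the reliability of a typical region, or marginally more, and then refine that figure.

Slope variance, S, should come from comparable people scanned at least four times over more than four years, since raw two-year slopes are mostly noise. Error variance, E, should come from different-day rescans. Reliability is S/(S + E/T), where T sums the squared deviations of scan times from their mean. The planned visits give T = 2, whereas visits at zero, three and six years give 18. Calculate both with several source cohorts, take the longer schedule if possible, and recruit for the less favourable estimates.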